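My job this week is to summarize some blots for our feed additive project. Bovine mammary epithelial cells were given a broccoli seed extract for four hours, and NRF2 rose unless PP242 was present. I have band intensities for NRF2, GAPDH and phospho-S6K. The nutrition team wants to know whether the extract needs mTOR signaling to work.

I can't answer from one compound, however short-lived NRF2 is. PP242 can block induction in HEK293T cells when Torin1, rapamycin and starvation don't, probably through another target. Support is thin and mixed across labs, so I must check bovine cells myself.

I'll run those four treatments and vehicle, with and without extract, and compare the increases in NRF2/GAPDH. Torin1 counts most, because it inhibits the same site with different chemistry. I'll start at 250 nM and match PP242's suppression of phospho-S6K and phospho-4E-BP1. If only PP242 blocks, I'll report a probable off-target effect. If both do, I'll seek genetic confirmation.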